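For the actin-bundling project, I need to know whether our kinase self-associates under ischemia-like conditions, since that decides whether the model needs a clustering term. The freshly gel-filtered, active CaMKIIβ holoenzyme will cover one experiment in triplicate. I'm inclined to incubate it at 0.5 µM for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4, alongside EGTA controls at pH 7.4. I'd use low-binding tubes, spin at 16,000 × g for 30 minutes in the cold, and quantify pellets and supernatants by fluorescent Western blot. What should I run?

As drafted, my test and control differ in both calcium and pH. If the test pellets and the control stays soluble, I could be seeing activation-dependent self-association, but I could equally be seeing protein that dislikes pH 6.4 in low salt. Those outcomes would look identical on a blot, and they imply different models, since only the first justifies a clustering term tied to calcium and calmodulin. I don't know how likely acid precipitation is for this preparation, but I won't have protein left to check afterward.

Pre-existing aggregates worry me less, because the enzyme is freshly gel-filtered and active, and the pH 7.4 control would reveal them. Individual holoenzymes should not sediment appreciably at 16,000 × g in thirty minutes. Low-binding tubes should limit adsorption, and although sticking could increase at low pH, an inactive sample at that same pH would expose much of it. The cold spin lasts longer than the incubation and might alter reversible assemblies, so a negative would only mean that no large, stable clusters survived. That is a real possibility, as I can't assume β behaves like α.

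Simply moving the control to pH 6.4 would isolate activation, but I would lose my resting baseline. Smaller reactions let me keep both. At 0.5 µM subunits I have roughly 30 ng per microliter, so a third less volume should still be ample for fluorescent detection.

Before dividing the protein, I should ask whether this spin would collect every cluster that matters to the model. Assemblies of a few holoenzymes would mostly stay in the supernatant, and all three conditions could then look soluble. Theory can't tell me how large β clusters are. Limited experimental evidence on this isoform indicates that they largely escape 16,000 × g but can be detected at 100,000 × g, possibly because they are small or loose. Spinning the same material at both forces would reveal that.

I'll pre-clear the stock at 100,000 × g for 45 minutes, then run triplicates of the induced mix, EGTA at pH 6.4 and EGTA at pH 7.4. After the planned spin, I'll take each supernatant to 100,000 × g for 30 minutes in the cold and quantify all fractions. The controls will measure how much free or acid-precipitated kinase comes down. If the induced samples clearly exceed both controls at either force, I'll include the clustering term.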